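A hasty reader would acquit neutrophils on learning that an oxidation-sensitive implant dissolves almost on schedule in mice depleted of these immune cells. Yet disabling oxidant production in neutrophils and their relatives essentially halts breakdown. Possibly the few that keep arriving are enough. Wherever a population is being replenished, removing most of it may leave its function intact.

**Worked case**

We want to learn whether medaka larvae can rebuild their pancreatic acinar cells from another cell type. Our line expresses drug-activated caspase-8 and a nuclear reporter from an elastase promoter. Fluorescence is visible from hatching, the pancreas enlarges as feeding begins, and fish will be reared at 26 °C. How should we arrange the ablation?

This target may also be gaining members during its removal. The newcomers would come from local development instead of the bloodstream, and any that activate the promoter after washout would survive. Their expansion could refill the organ and conceal a contribution from other cells. Developmental growth subsides, however, which offers a remedy unavailable for the implant.

In zebrafish, acinar tissue is bright but still dividing rapidly at 5–7 days post fertilization. Ablation then leaves about 6%, which regrows early. Treatment at 7–9 days removes virtually everything and exposes a delayed recovery, apparently from progenitors. Similar escape in medaka is only a suspicion, and the dates must be found afresh.

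Label DNA synthesis in untreated larvae with 48-hour EdU exposures at successive ages, and locate the drop in proliferation. Pilot an ablation on either side of it. Two to four days after washout, count acinar nuclei against age-matched controls, and adopt the later window if survivors, especially EdU-positive ones, are nearly absent.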